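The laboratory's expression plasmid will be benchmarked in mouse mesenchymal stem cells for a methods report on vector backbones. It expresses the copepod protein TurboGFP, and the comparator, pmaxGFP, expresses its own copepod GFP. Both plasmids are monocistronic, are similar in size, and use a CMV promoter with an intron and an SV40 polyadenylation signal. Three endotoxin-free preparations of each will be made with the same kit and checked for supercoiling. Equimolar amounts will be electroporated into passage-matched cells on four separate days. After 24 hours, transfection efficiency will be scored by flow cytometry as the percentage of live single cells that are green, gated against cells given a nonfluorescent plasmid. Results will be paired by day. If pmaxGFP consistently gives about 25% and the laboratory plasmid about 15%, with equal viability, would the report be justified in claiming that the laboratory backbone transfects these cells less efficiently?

A cell is scored as green only when it has received plasmid and accumulated enough mature fluorescent protein to cross the gate. Attributing a difference to the backbone requires the other contributors to that outcome to be comparable.

On the delivery side, they are. Similar sizes and equimolar doses give similar DNA masses, while three endotoxin-free preparations checked for supercoiling make a bad batch unlikely. Matching passages and pairing by day account for variation in the cells and the electroporation. Stronger expression could lower a plasmid's score by killing its most heavily loaded recipients, but equal viability argues against that. A consistent gap between 25% and 15% would thus be credible as a measurement.

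The reporters, however, change along with the backbones. A shared copepod origin does not establish equal translation, maturation, stability or brightness in these cells. Would a modest difference matter? It would matter little if positive cells formed a bright, separate population. Electroporation usually produces a broad range of expression, though, and mesenchymal stem cells have appreciable green autofluorescence, so weak expressers tend to merge with the negatives. The nonfluorescent control locates the gate without revealing how many transfected cells lie beneath it.

For illustration, both plasmids could be expressed in 35% of cells, with one reporter lifting about seven in ten of those over the threshold and the other only four in ten. That would reproduce almost exactly the proposed result with no backbone difference, and it would recur on every day and with every preparation. The proteins may be similar enough that the backbone really is responsible, but these data cannot apportion the gap.

The result would justify saying that the laboratory plasmid yields fewer detectably green cells at 24 hours. Because the report is specifically about backbones, the stronger claim should wait until the pmaxGFP coding sequence, with the same translation start context, has been placed in the laboratory vector and the comparison repeated.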